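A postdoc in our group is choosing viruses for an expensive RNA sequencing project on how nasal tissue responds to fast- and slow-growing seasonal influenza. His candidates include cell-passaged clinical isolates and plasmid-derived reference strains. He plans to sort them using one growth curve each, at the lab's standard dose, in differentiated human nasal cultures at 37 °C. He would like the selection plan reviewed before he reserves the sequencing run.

Sort the candidates at an MOI of 0.001, within a series that also includes 0.01 and 0.1. A passaged isolate can look slow at the upper two doses while matching a rescued virus at the lowest, so a single dose could put strains into the wrong sequencing group.

Use three inserts per virus and dose, calculate each inoculum as MOI times counted cells, and overlay each candidate's curves. For any isolate that lags only at a higher dose, run an independently prepared stock of matching sequence beside it, in triplicate at 0.001 and that dose.

If only the original lags, and only at the higher dose, replace it or do the project at 0.001. If both stocks flatten, a property of the strain and a problem shared by the preparations both remain possible, so use 0.001 and withhold the slow label. If the stocks agree at both doses and neither flattens, that higher dose is acceptable for this isolate.

Reserve the sequencing run once the fast and slow groups hold up at 0.001.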